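Substances that travel with a sample can weaken its signal, while clean standards behave perfectly.

A sugar polymer secreted by diatoms can be detected by digesting it with enzymes. In culture medium that has only been concentrated and desalted, the enzymes may give no signal although the polymer is present. Other polymers retained with it possibly inhibit them.

DNA repair enzymes in crude nuclear extract can likewise look feeble when offered a little immobilized DNA, and adding extract makes matters worse. Other proteins probably cover the DNA. In both assays, the sample brings something that the standards never encounter.

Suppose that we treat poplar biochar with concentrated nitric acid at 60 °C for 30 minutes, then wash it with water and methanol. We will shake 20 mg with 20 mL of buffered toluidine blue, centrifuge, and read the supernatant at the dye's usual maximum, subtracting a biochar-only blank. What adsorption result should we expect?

Here too, the measured liquid has a history that the standards lack, so whatever it picks up may hide some of the target.

| Part | Diatom medium | Nuclear extract | Biochar supernatant |
|---|---|---|---|
| Target | Sugar polymer | Repair activity | Remaining dye |
| Suspected interferent | Other polymers | DNA-binding proteins | Soluble char fragments |
| False conclusion | None secreted | Little activity | Dye removed |

Expect adsorption to look high, probably higher than it is, because any lost absorbance counts as uptake.

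No enzyme is blocked here, however, and the enzyme remedies don't transfer. Even well-washed nitric-oxidized biochar can release material that apparently binds dissolved dye, moving its band about 35 nm to longer wavelengths. The blank removes only that material's own color. Record full spectra, and compare the blank-corrected supernatant with a dye-only control. Also compare known dye additions in solid-free leachate and in buffer. Calculate a percentage only if peak position, shape and response agree. Otherwise, report that this assay cannot quantify adsorption.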